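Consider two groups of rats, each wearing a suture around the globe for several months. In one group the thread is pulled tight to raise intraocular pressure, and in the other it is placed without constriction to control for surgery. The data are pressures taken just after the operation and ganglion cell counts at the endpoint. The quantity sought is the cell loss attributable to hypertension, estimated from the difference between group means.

Let C be the mean count in sutured eyes with normal pressure, and let hypertension remove D cells. The treated mean is C − D. If a fraction f of controls also becomes hypertensive and suffers similar damage, the control mean is C − fD. The expected difference is therefore (1 − f)D, so if half the controls convert, half the effect disappears.

Postoperative pressure cannot establish that f is small. A thread that lies flat and admits forceps leaves pressure normal initially, yet often produces a sustained elevation within three to five weeks. This also occurs in eyes that have finished growing.

Two requirements follow. To reduce f at surgery, make the sham loop so slack that gaps remain visible over the conjunctiva with the knot complete, redoing it otherwise. To identify the remaining failures, measure every eye weekly, awake and at one time of day, and apply a prespecified standard, such as 80% or more of sham values under 20 mmHg. Check that threshold against baseline, inspect the trajectories, and state what was excluded.

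Conversion rates are poorly known, so check your own fit in a pilot lasting at least five weeks.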